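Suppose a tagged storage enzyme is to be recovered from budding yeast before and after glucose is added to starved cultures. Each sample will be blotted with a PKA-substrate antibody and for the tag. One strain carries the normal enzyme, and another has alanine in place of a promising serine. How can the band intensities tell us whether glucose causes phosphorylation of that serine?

Treat the band as a sum over every phosphorylated site the antibody recognizes. Let site i have fractional occupancy fᵢ and detection efficiency wᵢ. Within the blot's linear range, phospho-signal P from recovered protein T is approximately

P = T × Σwᵢfᵢ.

Dividing by T corrects for recovery, and subtracting the starved value isolates induction:

D = (P/T)glucose − (P/T)starved = ΣwᵢΔfᵢ.

If the sites behave independently, an alanine deletes just one term. With one responsive site, D vanishes. With several, D persists even though the deleted term was real, so surviving signal cannot exclude the serine.

That happens with SIK2 overexpressed in mouse hepatocytes, where the glucagon-induced signal disappears only after three or four substitutions. The number of terms for this yeast enzyme is unknown, so measure D in both strains at near-native expression, since excess protein may let minor sites contribute.

If the mutant's D falls to background, conclude that the signal requires this serine. If it persists, retain the serine, find other responsive sites by mass spectrometry, confirm them on endogenous enzyme, and combine substitutions until D reaches background.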